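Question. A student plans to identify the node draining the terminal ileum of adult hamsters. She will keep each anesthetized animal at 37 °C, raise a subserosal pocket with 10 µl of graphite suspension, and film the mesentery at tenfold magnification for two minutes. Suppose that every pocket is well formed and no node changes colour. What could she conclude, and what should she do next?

Model answer. The observation would be a failure to arrive, made with a substance that has not been shown to travel. Such a result is always ambiguous, because a missing pathway and an immobile probe look identical from the destination.

Here the pockets would establish that the graphite was correctly placed, but not that it could enter lymphatics. Concluding that these nodes do not serve the ileum could therefore erase a real connection.

There is a specific reason for doubt. Beneath the intestinal serosa of mice, graphite and India ink remain in place without visibly draining, while Chinese calligraphy ink stays local and blackens the node in seconds. Why these black materials differ is untested. Evans blue and Chicago blue at 2% drain, but too diffusely to link one segment to its node.

The same ranking can only be suspected in hamsters, so she should test it. She should inject 10 µl of undiluted calligraphy ink, such as AMI, at the same site in another animal, with the camera already running. A compact deposit with a darkened vessel and node within a minute would put the blame on the graphite and qualify that ink for her mapping.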